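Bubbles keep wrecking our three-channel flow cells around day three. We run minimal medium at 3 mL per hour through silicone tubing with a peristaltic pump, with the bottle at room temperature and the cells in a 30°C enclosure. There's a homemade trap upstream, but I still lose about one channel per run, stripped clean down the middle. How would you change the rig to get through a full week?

I'd first keep the medium bottle at 30°C or a degree or two above. Room-temperature medium releases dissolved air as it warms, probably downstream of your trap. Equilibrate each bottle overnight, including replacements, and vent it through a 0.2 µm filter.

Next, move the trap inside the enclosure, after the pump and just before the flow cell. Use one per channel, upright, with around 5 mL capacity, and check daily. Failure on day three could simply mean yours has filled with gas.

Then eliminate suction, which draws air through silicone and loose fittings. Pump into the cells, raise the bottle above the pump, and put the waste outlet 10 to 20 cm above the channels. Mounting the cells with their outlets uphill helps small bubbles leave.

Test with sterile medium for four days and watch where bubbles first appear. Before the pump suggests a leak or blocked bottle vent, after warming suggests outgassing, and only in inoculated runs suggests gas from the culture. If bubbles persist in the lines, swap the feed tubing for something less permeable, such as PharMed, keeping a short silicone section if you need oxygenation.

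A week takes about 1.5 L at 3 mL per hour per channel, so start with 2 L and avoid bottle changes altogether.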